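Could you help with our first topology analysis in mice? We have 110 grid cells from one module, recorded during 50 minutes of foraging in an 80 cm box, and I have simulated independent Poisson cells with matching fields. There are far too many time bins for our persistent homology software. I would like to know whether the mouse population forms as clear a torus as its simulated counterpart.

Subsample both datasets in two ways, and treat both as your main analysis. Take the 15,000 movement bins with the highest mean activity, then make another subset of 15,000 random movement bins.

A random draw alone sounds impartial, but in rats it largely erases the recorded torus while helping the Poisson one. Choosing active bins favors the recording instead, probably because it catches the peaks of shared oscillations. That evidence comes from rats, so you will need to check the pattern in your mice.

For a control, read the main frequencies from your own spike spectra, sum cosines at those frequencies, rectify the sum, and scale it to average one. Multiply every simulated cell's rate by this signal and draw fresh spikes. Under both rules, this dataset should follow the recording.

Reduce each subset to six principal components and 1,200 points chosen by density, then compare H1 and H2 with shuffles. Repeat for about 20 simulations and draws. Show every result, and if mouse and model swap places, say so.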